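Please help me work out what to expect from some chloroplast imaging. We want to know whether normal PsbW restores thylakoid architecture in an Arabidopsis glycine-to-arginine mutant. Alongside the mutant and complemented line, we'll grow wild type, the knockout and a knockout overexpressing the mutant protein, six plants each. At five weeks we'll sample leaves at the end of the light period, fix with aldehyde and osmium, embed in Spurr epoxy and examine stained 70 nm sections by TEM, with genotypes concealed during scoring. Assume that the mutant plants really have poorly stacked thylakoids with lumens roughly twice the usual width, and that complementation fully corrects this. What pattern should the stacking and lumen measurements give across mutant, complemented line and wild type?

The mutant should show reduced stacking and lumens about twice the wild-type width, while the complemented line should match wild type on both measures. Expect fewer layers per granum and a smaller fraction of appressed membrane in the mutant. With lumen width normalised to wild type, the values should be roughly 2 for the mutant, 1 for the complemented line and 1 for wild type.

A change of that size is well within the reach of TEM on 70 nm sections, provided you measure where membranes are cut squarely and appear as crisp lines. Sampling everything at the end of the light period also keeps light-dependent changes in lumen width comparable, and concealing genotypes protects the scoring.

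Could fixation itself distort the pattern? Aldehyde fixation and dehydration can shift membrane spacing, so the widths in nanometres may differ from those in living leaves. However, all the lines receive the same treatment. To erase the difference, processing would have to selectively halve the mutant's lumens and restack its membranes, which is implausible. Nor would it separate the complemented line from wild type, since their membranes start out alike.

Average several chloroplasts per plant and treat the six plants as your replicates. The mutant should stand clearly apart, with the complemented and wild-type values overlapping, which is the pattern showing that normal PsbW restores thylakoid architecture.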